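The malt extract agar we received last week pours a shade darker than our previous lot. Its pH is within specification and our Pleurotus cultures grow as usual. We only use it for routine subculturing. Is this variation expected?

Yes, a slight colour difference between lots is normal. Malt extract is a natural product whose shade varies with the barley and its processing. With the pH in specification and your Pleurotus growing as usual, it is fine for routine subculturing.

Malt agar also darkens with heat, so if you make it up yourself, keep to the label's autoclave cycle and avoid holding it molten for hours. Note the lot number and carry on using it.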